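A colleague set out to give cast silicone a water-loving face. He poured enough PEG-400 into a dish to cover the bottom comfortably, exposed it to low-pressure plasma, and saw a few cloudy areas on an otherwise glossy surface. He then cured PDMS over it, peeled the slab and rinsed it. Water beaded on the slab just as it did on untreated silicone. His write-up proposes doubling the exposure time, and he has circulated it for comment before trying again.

The next attempt should change the amount of liquid and leave the exposure alone. It is natural to assume that a surface treatment is indifferent to what lies underneath. Here, however, the treated surface becomes a crumpled skin that must carry uncured silicone. Its low points extend only about 20–50 μm downward. In a very shallow layer they can probably settle on the dish, while over more than roughly 50 μm of liquid the skin is liable to remain incomplete or break and sink.

A poured layer easily exceeds that limit. A single millilitre in a 9 cm dish is about six times the right amount. Both the scattered cloudiness and the beading water fit this diagnosis, so I recommend the following repeat at 20–30 μm.

1. Treat a clean, empty dish with Ar/O2 plasma so that the PEG will wet it, and record its mass.
2. Flood it with about 0.1 g of PEG per square centimetre.
3. Tilt it over until the opening points downward at about 35°, and let it drain and degas under vacuum. Allow an hour at first, because a few minutes will leave too much.
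4. Weigh it again. Divide the gain in milligrams by the floor area in square centimetres, then multiply by 8.9 to obtain micrometres. PEG clinging to the sides makes this an overestimate.
5. Alter the draining time until the loading is 2.2–3.4 mg/cm², and apply the original plasma treatment.
6. Inspect the skin before committing any PDMS. It should be closed and matte, and remaining gloss calls for longer draining next time.
7. Cast, cure, peel and rinse, then measure angles across the face. Look for 0–20° and for PEG absorption near 2860 and 3100–3650 cm⁻¹.

Only afterward is the plasma worth revisiting. Ar/O2 leaves patches even at the correct depth, and about 200 nm of ethylene plasma polymer between argon treatments improves uniformity. Support from the floor has not been seen directly, and the cutoff is approximate, so he should keep recording depth beside each angle.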